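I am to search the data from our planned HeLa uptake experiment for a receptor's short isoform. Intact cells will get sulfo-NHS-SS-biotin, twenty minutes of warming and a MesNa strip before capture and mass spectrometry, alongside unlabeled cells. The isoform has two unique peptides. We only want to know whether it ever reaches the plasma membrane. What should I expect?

This design isolates a small pool by erasing a large one, so anything left unerased gets counted too. In an uptake assay, that lets surface biotin pose as internalized protein. Labs report mixed amounts of it, and anyone claiming endocytosis should check their own never-warmed, stripped cells.

But that confusion only hurts if my answer depends on where the molecule ended up. One that went inside and one that stayed out and escaped MesNa were both exposed during labeling. Either answers yes.

If enough labeled isoform remains, I expect its two peptides to be enriched over unlabeled cells, while their absence would be inconclusive. I'll use the eluates as planned, without a streptavidin block, and report enrichment as evidence of surface exposure.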